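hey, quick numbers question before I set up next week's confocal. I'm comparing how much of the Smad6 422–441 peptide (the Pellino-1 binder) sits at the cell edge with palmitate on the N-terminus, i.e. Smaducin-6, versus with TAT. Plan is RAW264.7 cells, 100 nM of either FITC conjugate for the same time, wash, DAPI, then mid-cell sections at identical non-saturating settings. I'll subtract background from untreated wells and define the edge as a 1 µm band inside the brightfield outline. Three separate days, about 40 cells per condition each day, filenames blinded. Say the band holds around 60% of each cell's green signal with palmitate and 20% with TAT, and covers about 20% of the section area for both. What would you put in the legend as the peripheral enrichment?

Enrichment is the band's share of the signal divided by its share of the area, so an evenly distributed peptide gives 1. Palmitate gives 0.60/0.20 = 3, and TAT gives 0.20/0.20 = 1.

Could the fluorescein be stopping such a short peptide from entering cells or binding Pellino-1? Both conjugates carry the same dye, and you are measuring where their signal sits within each cell, so the comparison doesn't depend on Pellino-1 binding. A general block on entry would also leave TAT dark or confined to the rim, whereas your numbers put 80% of its signal inside the band's inner boundary. The calculation stands.

Work out the ratio for each cell, average within each day, and report the mean and spread across the three days. For the legend, I'd write: "Peripheral enrichment (fraction of background-subtracted FITC signal within 1 µm of the cell outline, divided by that band's fraction of section area) was approximately 3-fold for FITC–Smaducin-6 and 1-fold, meaning no enrichment, for the FITC–TAT conjugate (n = 3 independent experiments, about 40 cells per condition in each)."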